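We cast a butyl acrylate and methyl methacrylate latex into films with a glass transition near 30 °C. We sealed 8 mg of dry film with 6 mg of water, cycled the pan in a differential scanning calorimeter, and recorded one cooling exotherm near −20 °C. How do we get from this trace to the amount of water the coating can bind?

That exotherm counts free water, so bound water = total water − (peak heat ÷ crystallization enthalpy). Water still outside the polymer freezes as free water. The difference therefore reflects only what has entered, and entry takes days. Prompt scanning, even with cycling, can miss up to half the bound water and its entire freezing peak near −45 °C.

It follows that penetration must precede measurement. Immerse weighed dry film in excess deionized water for seven days, then seal and scan it, taking total water as loaded mass minus dry mass.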